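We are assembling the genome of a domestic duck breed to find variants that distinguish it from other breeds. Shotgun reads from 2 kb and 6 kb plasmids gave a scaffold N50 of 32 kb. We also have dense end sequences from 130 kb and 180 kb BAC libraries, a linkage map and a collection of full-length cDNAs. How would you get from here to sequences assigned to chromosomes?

The customary next move is to add the BAC pairs, but yours span four to six scaffolds. Even at high density, they tend to sort neighbors into interleaved chains, each treating the others' sequence as empty space. Fingerprint maps are too coarse to untangle this, and I would not count on a global solver, since insert-size scatter is comparable to your scaffold length. Intermediate links have to come first.

1. Confirm that both plasmid libraries were fully used, smaller first. Throughout, accept only joins with at least two pieces of evidence.
2. Find an independently built assembly of a closely related duck breed, and check its collinearity against your map. This matters most, and it needs no sequencing. A fragmented draft is useful because it seldom breaks where yours does. If none qualifies, sequence 40 kb fosmid ends and use them instead of steps 3 and 4.
3. Align the assemblies, choosing the identity threshold from the divergence you see in single-copy regions. Chain good hits into unique anchors by dynamic programming, tolerating small gaps for polymorphic repeats.
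4. Link your scaffolds wherever they anchor in succession along one scaffold of the other breed. Borrow order, orientation and approximate gap lengths. Never fill gaps with its bases, or your variant calls will be compromised.
5. Add the 130 kb BACs, then the 180 kb BACs, and anchor to the linkage map.
6. Estimate genome size from your original scaffolds plus unassembled reads, since borrowed gaps describe the other breed. A much larger super-scaffold span points to interleaving.
7. Plot genetic against physical marker positions. Conflicts that also occur in the independent assembly suggest map errors.
8. Count cDNAs that align in one piece to mapped sequence, and confirm that unplaced pieces are gene poor.

Experience with this approach is narrow, and borrowed order can mask true breed rearrangements, so examine those marker plots closely.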